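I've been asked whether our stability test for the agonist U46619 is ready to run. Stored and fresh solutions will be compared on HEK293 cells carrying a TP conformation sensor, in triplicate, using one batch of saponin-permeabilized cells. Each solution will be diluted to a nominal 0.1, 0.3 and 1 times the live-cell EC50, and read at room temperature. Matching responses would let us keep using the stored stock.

Differences in sensor expression needn't concern me, since both solutions meet the same batch of cells. But the doses were chosen in one state of the system and will be used in another. A binding constant need not survive such a move, and if it changes, doses meant for the sensitive part of a curve land somewhere else.

Here the move is permeabilization. Should the EC50 rise tenfold, my three doses would give about 1, 3 and 9% of maximum, where the plan expects 9, 23 and 50%. Fresh and half-degraded agonist might then differ by less than the noise, and I would pass a bad stock.

That rise is realistic. Prostanoid receptors can lose affinity once cells are opened, by about five- to tenfold for sensors after saponin, and 10- to 30-fold in membranes. Neither an unamplified readout nor matched buffer prevents it. Nobody knows why, and laboratories don't all find it, so I need our own number before approving this.

I'll give a permeabilized sample fresh agonist at a concentration A of ten times the live-cell EC50, followed by a saturating dose. If the first response is a fraction f of the second, then EC50 = A(1 − f)/f, assuming a Hill slope of one. A fraction of 0.91 would mean no change, and 0.50 a tenfold shift. I'll run intact cells alongside, confirm saturation in each, and reset the three test doses against the permeabilized EC50.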